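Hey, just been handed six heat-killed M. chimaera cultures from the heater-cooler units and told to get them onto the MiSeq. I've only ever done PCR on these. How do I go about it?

I'd use bead beating followed by Illumina DNA Prep, as crude PCR lysates often make poor libraries.

- Confirm the heat kill was validated and each culture came from a single colony, since these units often harbour mixtures.
- Pellet the cells, beat with 0.1 mm beads for three 30-second bursts, then purify with a column or magnetic beads. Keep half the material back and include a blank.
- Quantify by Qubit and use ideally 100 ng, adding PCR cycles for lower inputs.
- Check for libraries around 600 bp, pool equally and load about 10 pM with 1% PhiX. A v2 2 × 150 run should give roughly 100× each.

Confirm the species, then compare SNPs with the outbreak strain ZUERICH-1. For a one-off, outsourcing may be cheaper than buying kits.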